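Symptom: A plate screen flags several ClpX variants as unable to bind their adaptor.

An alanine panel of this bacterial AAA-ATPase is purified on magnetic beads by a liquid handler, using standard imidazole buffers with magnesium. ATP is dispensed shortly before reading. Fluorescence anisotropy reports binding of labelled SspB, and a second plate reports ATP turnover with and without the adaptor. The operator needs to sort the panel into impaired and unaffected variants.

The usual response is to rerun flagged wells, but this repeats their nucleotide-free purification and ignores false normals. A variant's apparent phenotype can depend on the nucleotide present during isolation, even after a short ATP incubation.

Action: Before lysis, distribute every culture, wild type included, between two plates. Supply 1 mM ADP in all buffers for one plate and none for its otherwise identical twin.

Measure yields with a protein dye, since ADP absorbs in the ultraviolet. Top up assay wells to a common ADP level, calculating carryover as buffer concentration over dilution factor. Tenfold dilution contributes 100 µM. Collect basal and adaptor-saturated specific activities and their ratio. Read anisotropy at a fixed ATP concentration, and assess release by chasing with unlabelled adaptor. Score against wild type from the corresponding plate, then repeat from new cultures.

Decision: Assign "impaired" or "unaffected" only when the plates agree. Otherwise, list both results as dependent on preparation. Generality beyond one enzyme is untested, so try a few columns before doubling the whole screen.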